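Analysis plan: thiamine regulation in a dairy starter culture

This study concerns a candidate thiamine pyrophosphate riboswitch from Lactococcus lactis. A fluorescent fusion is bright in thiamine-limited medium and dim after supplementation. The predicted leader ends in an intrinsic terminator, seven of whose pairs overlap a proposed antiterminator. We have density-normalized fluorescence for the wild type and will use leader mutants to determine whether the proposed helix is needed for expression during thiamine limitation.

**Constructs.** Overlapping terminator pairs will be flipped across the stem cumulatively, in single-pair increments from each end. We will not rely on flipping all seven, because about four loop-end flips can compromise termination despite conserved pairing, GC content, and U-tract. Every variant and the wild type will have a companion lacking the aptamer and upstream antiterminator strand.

**Measurements.** Full leaders will be assayed under both thiamine conditions, alongside their companions. Readthrough will equal (F − B)/(C − B), with F denoting companion fluorescence, B cellular background, and C a matched terminator-free reporter.

**Eligibility.** Only variants with near-wild-type readthrough, given replicate variability and the regulatory range, will inform the hypothesis. Companions will define this window because existing guidance derives from one terminator in another host.

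**Inference.** Eligible variants that remain dim during limitation will support the antiterminator. Conclusions will rest on the smallest such variants and on agreement between series. Unexpected brightness will indicate terminator damage if the companion leaks, and possible upstream misfolding otherwise. If no window emerges, we will mutate the upstream strand while sparing the aptamer.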